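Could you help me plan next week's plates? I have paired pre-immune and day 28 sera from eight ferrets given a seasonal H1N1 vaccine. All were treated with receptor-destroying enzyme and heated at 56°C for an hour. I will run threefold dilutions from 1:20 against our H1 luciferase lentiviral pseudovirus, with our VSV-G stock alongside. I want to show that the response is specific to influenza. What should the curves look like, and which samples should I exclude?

Each curve records how much reporter signal survives when serum meets particles carrying one envelope. Anything that hinders entry lowers that signal, whether or not vaccination induced it. Ferret serum can inhibit VSV-G nonspecifically even after both of your treatments, so that curve may dip at 1:20 and recover with dilution. Requiring it to be flat could cost you good samples.

1. Obtain reporter particles bearing RdPro, a modified envelope from the feline endogenous retrovirus RD114. Make this your first choice of control for ferrets. VSV-G remains reasonable for mice.
2. Pilot RdPro, VSV-G and H1 with several serum pairs, keeping your cells, backbone and serum treatment. Cover every dilution, especially 1:20, and include background wells and no-serum replicates.
3. For each virus separately, calculate percent infectivity as 100 × (signal with serum − background) / (signal without serum − background).
4. Accept a control that stays near 100% with no dose-dependent trend, taking your tolerance from the scatter among no-serum replicates.
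5. Only then draw expected curves and write exclusion rules. Recheck them if the serum source or treatment changes.

If VSV-G drops, RdPro stays flat and pre-immune serum spares H1, keep the H1 titer, because the inhibition is probably peculiar to VSV-G. If both controls drop, look for cytotoxicity or general inhibition. If pre-immune serum inhibits H1, look for residual inhibitors or earlier influenza exposure.

Should you have only VSV-G and find it inhibited, normalize to no-serum wells and judge specificity from each animal's pre-immune bleed. Dividing by an inhibited control would understate neutralization.

The evidence behind this advice is thin, and the strength, frequency and mechanism of the effect are unknown. Your pilot therefore needs to verify RdPro too.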